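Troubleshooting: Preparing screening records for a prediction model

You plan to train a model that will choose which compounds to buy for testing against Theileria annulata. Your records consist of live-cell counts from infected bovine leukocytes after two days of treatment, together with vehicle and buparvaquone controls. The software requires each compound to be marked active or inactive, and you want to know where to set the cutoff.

No cutoff on these records can reliably supply those labels. A compound can deplete the parasite about as strongly as buparvaquone while infected cells proliferate normally for days. MC2646 does this in macrophage and B-cell lines carrying T. annulata. Its live-cell count would place it among the inactives, and a model trained on that label could steer purchases away from similar compounds. Validation against held-out host counts would not expose the error. How often other chemical families behave this way is unknown, so their labels need direct measurement too.

Rebuild the labels as follows.

1. Change every inactive label based only on host numbers to undetermined. This is the most important correction. Leave compounds you cannot retest out of the training set.
2. Retest compounds regardless of their earlier effect on growth, using 10 µM for 48 hours. Run vehicle and 50 ng/mL buparvaquone with each batch.
3. Stain the cultures with DAPI to show DNA and with anti-H3K18me1 to show parasite nuclei. Acquire 30 fields for each condition.
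4. Count the host cells, and determine parasite nuclei per cell in no fewer than 50 cells per condition, in each of three experiments.
5. Inspect the controls. If buparvaquone has not lowered the parasite count, assign no labels and repeat the batch.
6. Mark a compound active if both stains show a reduction and host numbers match vehicle. If host numbers also drop, test it on uninfected cells and store toxicity in a separate column.
7. If parasite counts match vehicle in a valid batch, put the compound in the negative class, defined as no reduction at 10 µM after 48 hours.

Name the model's target as reduction of parasite load in culture, since these counts establish neither parasite death nor benefit to an animal. If imaging time is short, accept a smaller dataset and train on the compounds whose parasites you have counted.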